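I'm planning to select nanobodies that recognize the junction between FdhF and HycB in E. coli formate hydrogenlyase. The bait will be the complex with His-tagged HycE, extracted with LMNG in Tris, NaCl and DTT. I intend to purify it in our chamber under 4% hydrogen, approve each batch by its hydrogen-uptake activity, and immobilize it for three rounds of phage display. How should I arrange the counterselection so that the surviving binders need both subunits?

Change the bait preparation first. Purified anaerobically under hydrogen, this complex loses essentially all its FdhF, probably because reduction loosens the attachment. It would pass your activity test while offering almost no junction to select against.

Run the extraction, nickel column and gel filtration in air, keeping your buffer. Take the earlier of the two main peaks, check that an 80 kDa band co-elutes with the Hyc subunits, and identify it as FdhF by mass spectrometry. Approve batches on that evidence. Expect partial FdhF occupancy, an impaired [NiFe] site and roughly 20-fold lower hydrogen uptake.

For counterselection, deplete the library against free FdhF and against chamber-purified complex, which conveniently supplies HycB without its partner. Recheck FdhF retention after immobilization and washing, particularly if the panning buffer differs. Then screen individual clones against the bait and both depletion reagents, and map their epitopes, since the two preparations differ in more than FdhF content.

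Select on the air-purified material, and describe confirmed hits as recognizing the junction of the air-exposed complex.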